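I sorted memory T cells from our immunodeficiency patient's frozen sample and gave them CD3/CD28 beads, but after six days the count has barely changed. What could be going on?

My first bet is that many cells died after thawing and sorting, leaving the survivors too sparse or short of IL-2. Early losses can also hide real growth. Next come poor bead contact or a sorting antibody blocking CD3, then the patient's biology: senescent CD28-negative memory cells or a true activation defect.

Look for clusters and blasts today, and stain an aliquot for viability, CD25 and Ki-67. Mostly dead cells suggest handling damage or activation-induced death, while Ki-67-positive blasts may just need a few more days. Small, live, CD25-negative cells probably never activated. Meanwhile, concentrate the culture to 50,000 to 100,000 live cells per round-bottom well in 200 microliters, with fresh IL-2 at 100 IU/mL.

Next time, rest the thawed cells overnight, sort without anti-CD3 through a 100 micron nozzle into serum-rich medium, and use one bead per live cell. Include CD28 and CD57 staining on a spare aliquot, a division dye, and a healthy donor frozen and sorted identically. If both samples fail, suspect the method.

If only the patient fails, try PMA and ionomycin, since a response points toward a receptor-proximal or costimulation problem. To get a line regardless, your best fallback is PHA with irradiated allogeneic feeders, IL-2 and IL-15 at 10 ng/mL.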